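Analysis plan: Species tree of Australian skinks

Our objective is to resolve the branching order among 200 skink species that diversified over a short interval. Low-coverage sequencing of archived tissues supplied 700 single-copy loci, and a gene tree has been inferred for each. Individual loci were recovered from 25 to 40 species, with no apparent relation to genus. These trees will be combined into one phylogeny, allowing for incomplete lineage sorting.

Because each locus omits at least 80% of species, we will analyze the unmodified trees with Asteroid, unweighted ASTER and ASTRAL-III, treating Asteroid as primary and reporting conflicts. The advantage of hybrid weighted ASTRAL over ASTRAL-III at 20–60% random missingness can reverse at this level. Should filtering raise omissions above 90%, where ASTRAL-III can lose accuracy, its search will include Asteroid's splits. Should loci prove clade-restricted, we will prefer support-weighted ASTRID. As these thresholds are provisional, simulations reproducing our coverage will inform any close decision.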